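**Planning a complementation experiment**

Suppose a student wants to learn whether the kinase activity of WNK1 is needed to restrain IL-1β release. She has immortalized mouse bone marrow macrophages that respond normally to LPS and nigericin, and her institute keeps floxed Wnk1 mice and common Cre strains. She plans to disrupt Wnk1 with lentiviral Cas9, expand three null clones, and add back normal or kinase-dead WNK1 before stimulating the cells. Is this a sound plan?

The plan fails at the cloning step. When these macrophages have an intact NLRP3 inflammasome, editing and cloning do not recover Wnk1 nulls, and weeks of work can leave only wild-type and heterozygous clones. The barrier depends on NLRP3, ASC and caspase-1. The missing cells probably die by pyroptosis, though they may simply fail to expand.

A parent lacking any one of those proteins yields about one null in five clones, and is the right choice for a stable line. However, it cannot give the IL-1β response that this student wants to measure.

She needs Cre-mediated deletion without cloning. Primary bone marrow macrophages from homozygous floxed LysM-Cre mice, cultured in the standard way, provide nulls with a responsive inflammasome. Alternatively, she can treat differentiated primary floxed CreERT2 macrophages with 0.02 mg/mL 4-hydroxytamoxifen for 48 hours. Long-term growth is not established after either route, so she should not count on making permanent add-back lines.

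She should redesign the work as a short experiment, introducing the constructs into floxed CreERT2 cells, inducing deletion, confirming depletion in an empty-vector control by immunoblot, and stimulating promptly.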